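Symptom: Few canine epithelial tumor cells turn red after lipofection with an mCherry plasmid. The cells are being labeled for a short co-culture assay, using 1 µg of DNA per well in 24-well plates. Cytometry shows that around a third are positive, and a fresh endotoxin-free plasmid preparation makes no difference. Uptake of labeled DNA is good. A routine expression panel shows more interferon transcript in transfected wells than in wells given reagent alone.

Likely cause: The plasmid dose may be beyond the optimum. Good uptake together with interferon induction suggests that the cells detect the DNA and restrict its expression, in which case adding more will not help.

Remedy: Leave the lipid volume exactly as it is, and prepare three wells each with 1, 0.5, 0.25, 0.1 and 0.05 µg of plasmid. Cover the whole range, since the best dose may be tenfold below the current one. Omit carrier DNA, which could trigger the same defenses. After one and two days, assess the red fraction, its brightness and the number of living cells. Keep the least DNA that gives the plateau yield of clearly labeled cells.

Verification: Repeat the interferon RT-qPCR across the series with canine primers, retaining the reagent-only control. Avoid judging by downstream antiviral genes, which can remain elevated after expression improves.

Caution: This approach rests on human PC-3 cells and may not carry over to dog cells, so let the series decide. Any improvement could also reflect better complexes at the higher lipid-to-DNA ratio.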